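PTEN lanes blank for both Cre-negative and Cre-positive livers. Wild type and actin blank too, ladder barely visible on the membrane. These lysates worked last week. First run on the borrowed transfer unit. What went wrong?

The transfer almost certainly failed, since the ladder is faint too. Ponceau the membrane and Coomassie the gel, if you kept it.

1. Protein still in the gel means too little transfer, the likeliest cause. Check the electrode contacts, stack thickness and the owner's buffer and program. Prewet PVDF in methanol.
2. An empty gel with ladder on the gel-side filter paper means reversed polarity. The membrane belongs on the positive side.
3. An empty gel with ladder on the paper behind the membrane means overtransfer. Shorten the run or use 0.2 µm membrane.

Rerun the same lysates, starting around 100 V for 60 minutes in a cold tank or 15 V for 30 minutes semi-dry, and Ponceau before blocking. If a ladder-only trial still fails, switch units.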